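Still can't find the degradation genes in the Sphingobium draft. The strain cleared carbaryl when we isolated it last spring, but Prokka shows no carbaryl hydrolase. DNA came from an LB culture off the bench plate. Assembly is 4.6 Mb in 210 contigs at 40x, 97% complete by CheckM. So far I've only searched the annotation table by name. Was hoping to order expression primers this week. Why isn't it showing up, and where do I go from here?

Most likely the gene is there under another name. Prokka's default databases cover catabolic enzymes poorly, so a carbaryl hydrolase can easily be labelled a hypothetical protein or generic esterase. Download the CehA protein sequences from NCBI, the best candidates for a sphingomonad, plus McbA and CahA, and run tblastn against your unfiltered contigs with an E-value cutoff of 1e-5. Known CehA proteins are highly similar, so a real match should be obvious. Check partial hits at contig ends too, because flanking insertion sequences often break the assembly.

If that finds nothing, map the raw reads to the corresponding genes, or search them with DIAMOND blastx, since assembly occasionally drops a whole plasmid from both the contigs and the graph. Good coverage means the assembly missed the gene, and you can assemble those reads and their mates separately, or try plasmidSPAdes on the full read set.

No matching reads would make loss during culture the main suspect. These genes often sit on plasmids or transposons that sphingomonads shed without selection, and a bench plate followed by LB gives them the chance. CheckM would not notice, since it counts core marker genes. Revive your earliest frozen stock and test it alongside the bench culture in mineral medium with about 50 to 100 mg/L carbaryl, following disappearance by HPLC. Keep the pH at or just below 7 and include an uninoculated control, because carbaryl hydrolyses by itself in alkaline medium. Run a PCR on both with published cehA primers as well. If only the old stock is active, freeze more of it and sequence a carbaryl-grown culture, ideally with long reads. With no stock, screen several colonies from your oldest plate or re-enrich from it.

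If the sequenced culture still degrades carbaryl but has no match, you may have a different enzyme. Reannotate with Bakta, shortlist esterases and amidases, especially near naphthol, salicylate or gentisate pathway genes, and test candidates in E. coli.

Hold the expression primers until you have your strain's own sequence. With a full-length tblastn hit, you could still order them today.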